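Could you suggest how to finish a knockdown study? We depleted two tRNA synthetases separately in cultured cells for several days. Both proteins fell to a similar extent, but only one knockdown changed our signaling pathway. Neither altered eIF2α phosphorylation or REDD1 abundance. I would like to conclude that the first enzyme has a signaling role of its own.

That conclusion needs a synthesis rate for each knockdown. Equal depletion can spare translation for one enzyme yet leave only about a third for another, without either marker moving.

When the phenotype appears, measure acid-precipitable [³⁵S]methionine/cysteine incorporation per cell. Subtract cycloheximide background from every sample and compare with non-targeting controls. Where incorporation falls, impose the same deficit for the whole knockdown period using cycloheximide and, separately, lactimidomycin, renewed daily. If signaling changes similarly, reduced translation could be responsible. Otherwise, a separate function is plausible, but so is selective loss of a regulator.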